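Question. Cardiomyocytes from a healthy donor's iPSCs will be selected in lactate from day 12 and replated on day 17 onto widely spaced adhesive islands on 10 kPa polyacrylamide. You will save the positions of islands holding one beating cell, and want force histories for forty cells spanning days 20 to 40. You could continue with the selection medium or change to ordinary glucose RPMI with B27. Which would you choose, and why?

Model answer. Overgrowth by non-myocytes once glucose returns is a minor concern, because each measured cell occupies its own isolated island.

The important requirement is that the same individuals must last to the end. In such a design, performance at the first reading is a poor basis for choosing conditions, since benefits can appear quickly while costs accumulate slowly.

Here the attractive starter is glucose, which can give somewhat larger and stronger cells on day 20. They can then lose force and die earlier, an effect seen on soft gels and more severely on stiff ones. You would complete fewer histories and might mistake their downward slope for normal ageing. Lactate-fed cells can instead improve modestly, possibly through a shift toward oxidative metabolism.

I would continue the selection medium, as no glucose recovery is needed. Use glucose-free RPMI 1640 with glutamine, insulin-containing B27 and 4 mM sodium DL-lactate. Include 5 µM Y-27632 and 5% KnockOut Serum Replacement for the first 24 hours after replating, then feed every two days. Only about a third of cells may remain measurable, so mark roughly 120. Since laboratories have obtained mixed results, keep some sister gels in glucose and check the choice against force and retention at day 40.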